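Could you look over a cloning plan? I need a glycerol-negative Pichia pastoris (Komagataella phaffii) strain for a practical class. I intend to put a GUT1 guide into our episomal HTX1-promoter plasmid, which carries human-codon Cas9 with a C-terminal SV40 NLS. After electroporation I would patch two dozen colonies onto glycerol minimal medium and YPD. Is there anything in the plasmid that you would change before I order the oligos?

Clone your guide into the plasmid as it stands. The SV40 tag is a problem in this yeast when it is on human-codon MAD7, which gives few or no GUT1 mutants on such a vector and does far better with the NLS from the host's Set7 protein. Your nuclease is Cas9, and human-codon Cas9 with SV40 edits well here, so there is nothing to fix. Transform, patch your colonies, and keep those that grow poorly on glycerol but normally on YPD. Go ahead and order the oligos.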